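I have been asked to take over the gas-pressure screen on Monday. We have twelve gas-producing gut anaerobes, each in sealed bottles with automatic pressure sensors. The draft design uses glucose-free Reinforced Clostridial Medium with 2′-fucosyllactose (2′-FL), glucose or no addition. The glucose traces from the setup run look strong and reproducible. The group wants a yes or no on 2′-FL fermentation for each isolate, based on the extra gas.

A pressure sensor only tells me what the cells do in this broth. Clostridia can show no response to 2′-FL here yet consume it in yeast-Casitone, so I could collect very precise false negatives. Gas from glucose doesn't test the machinery for handling an oligosaccharide.

I'll therefore add a parallel yeast-Casitone set. Both media get 1% 2′-FL, their own no-sugar, glucose and uninoculated bottles, and a known user. I'll log for 48 hours and subtract the matching no-sugar trace.

I also need to see whether the sugar goes. Every supernatant gets thin-layer chromatography against 2′-FL, lactose and fucose. Loss with extra gas or acids in either medium counts as use, whereas accumulation of both products shows only cleavage. I'll write "use not detected" only if it stays intact in both while the known user consumes it.

For negatives carrying a GH95 fucosidase, I'll check for a signal peptide and a fucosyllactose transporter. Either would justify a third medium. The effect is established for just one species, so my paired bottles must show whether it applies here.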